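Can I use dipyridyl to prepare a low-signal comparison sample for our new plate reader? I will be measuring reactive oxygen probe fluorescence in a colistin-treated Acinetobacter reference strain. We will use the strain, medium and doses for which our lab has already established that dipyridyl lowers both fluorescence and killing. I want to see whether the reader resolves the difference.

Adding dipyridyl is standard, and it goes wrong when suppression is merely assumed. With membrane-active SM10 in aerobic E. coli, it increases probe signal, DNA damage and death while killing nothing alone. Its effects are not uniform across labs or drugs, so each system needs checking.

Yours has already passed that check for both fluorescence and survival. You also aren't claiming that killing requires reactive oxygen, which would call for an anaerobic comparison. Go ahead at your established dose, with the usual untreated, chelator-only and unstained wells.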